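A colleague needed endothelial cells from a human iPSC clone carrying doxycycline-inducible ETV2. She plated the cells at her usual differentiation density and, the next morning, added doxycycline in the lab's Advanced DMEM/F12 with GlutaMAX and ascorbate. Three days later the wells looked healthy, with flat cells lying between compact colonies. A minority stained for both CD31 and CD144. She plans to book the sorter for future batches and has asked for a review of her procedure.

She should change the medium before booking anything. Her recipe suits small-molecule mesoderm induction, but with ETV2 alone it leaves only about a third of cells double-positive. Advanced DMEM/F12 contains insulin, which lowers purity. That is not the whole explanation, because mTeSR also contains insulin and does considerably better, though still worse than plain DMEM/F12. Her compact colonies are probably unconverted cells.

She should also seed densely, at about 2 million single cells per well of a Matrigel-coated six-well plate, in mTeSR with 10 µM Y-27632. After 24 hours, with the monolayer nearly confluent, she should rinse and switch to plain DMEM/F12 with 1 µg/mL doxycycline. Serum, growth factors, ITS and standard B-27 must stay out. She should renew this medium daily and harvest with Accutase at 72 hours.

She can expect over 95% CD31+CD144+ cells without sorting, but fewer cells than she plated. Evidence covers few lines, so she should try 1, 2 and 3 million cells per well in three independent runs before fixing her procedure.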